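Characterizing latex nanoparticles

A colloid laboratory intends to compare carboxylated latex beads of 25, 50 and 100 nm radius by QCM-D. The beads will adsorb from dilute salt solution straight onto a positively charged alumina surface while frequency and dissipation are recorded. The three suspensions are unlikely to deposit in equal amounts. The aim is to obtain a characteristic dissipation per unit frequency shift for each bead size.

Plot ΔD/|Δf| against |Δf| and extrapolate the low-coverage portion linearly to zero frequency shift. This removes the influence of neighboring beads and gives a value independent of the final amount deposited.

That step is misleading for tethered liposomes and exosomes, whose ratio grows by about 40% with each tenfold decline in |Δf|. Their intercept changes with the window chosen, so they are compared at a shared frequency shift. The beads here, however, rest directly on the sensor. Directly adsorbed latex has no such power-law drift, and the standard treatment applies.

Use the same salt solution, surface preparation, overtone and frequency normalization for all three sizes. Zero both signals just before adsorption, because small offsets have a large effect on early ratios. Discard points dominated by noise, and fit the remaining low-coverage data to

ΔD/|Δf| = b + k|Δf|,

where k is the slope and b is the intercept. Report b, with its units and overtone, as the characteristic acoustic ratio for each bead size.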